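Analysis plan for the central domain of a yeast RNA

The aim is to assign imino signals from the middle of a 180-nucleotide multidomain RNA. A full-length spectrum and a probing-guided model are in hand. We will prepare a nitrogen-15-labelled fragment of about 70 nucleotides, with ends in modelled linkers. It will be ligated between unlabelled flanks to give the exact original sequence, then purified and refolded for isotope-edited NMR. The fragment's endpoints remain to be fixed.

Length ladders and single-nucleotide scans are warranted when a fragment must fold alone, because severed helices can mispair and deleted end residues can break contacts. Here, ligation restores every nucleotide before folding, so the endpoints determine only which residues carry label. We will therefore take the boundaries from the model, adjusting them for transcription and ligation efficiency, without screening truncations. After confirming the product's length on a denaturing gel and checking its nitrogen-decoupled imino spectrum against the existing reference, we will proceed to assignment.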